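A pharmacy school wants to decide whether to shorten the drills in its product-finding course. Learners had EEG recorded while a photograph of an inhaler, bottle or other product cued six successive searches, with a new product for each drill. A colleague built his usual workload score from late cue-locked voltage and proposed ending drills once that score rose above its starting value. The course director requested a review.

This rule could stop practice just as it starts helping. Photographs often elicit a late frontocentral negativity that wanes with repetition, lifting voltage without any added workload.

Before setting a cutoff, he should map mastoid-referenced activity at 475–700 ms across all presentations. If it is negative and frontocentral, he should treat rising signed Cz means as a shrinking slow wave, quantifying the N2 (200–250 ms) and N400 (350–450 ms) independently. Even that reading is provisional, so any change in drill length should be checked against learners' errors and search times.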